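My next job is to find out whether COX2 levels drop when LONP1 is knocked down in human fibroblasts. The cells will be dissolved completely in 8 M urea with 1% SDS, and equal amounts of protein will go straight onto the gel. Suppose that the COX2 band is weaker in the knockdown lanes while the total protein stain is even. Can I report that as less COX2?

I should ask whether any COX2 could be left behind on the way to the gel. That matters when LONP1-depleted human cells are extracted in mild Triton X-100 or dodecyl maltoside and then centrifuged. Some COX2 pellets, and the amount falls if the extract is sonicated first. A band from either fraction therefore depends partly on handling, and I would sonicate before the spin if I were judging strong insolubility.

Here the cells are fully dissolved and loaded directly. No spin divides the sample, and no pellet is thrown away. Whatever physical state COX2 had in the cell, it goes into the same lane, so a comparison with and without sonication would add nothing to this question.

I'll quantify the bands within the linear range, divide each by its lane's total protein signal, and compare knockdown with control across independent cultures. If the normalized signal is consistently weaker, I'll report lower COX2 abundance.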